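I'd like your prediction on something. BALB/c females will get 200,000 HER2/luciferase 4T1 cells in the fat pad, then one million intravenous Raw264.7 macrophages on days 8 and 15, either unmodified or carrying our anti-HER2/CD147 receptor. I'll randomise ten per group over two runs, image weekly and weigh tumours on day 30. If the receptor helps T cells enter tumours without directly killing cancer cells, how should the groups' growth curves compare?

A receptor that improves T-cell entry can slow growth only if tumour-reactive T cells are available. BALB/c mice are immunocompetent, and although 4T1 tumours are suppressive, luciferase and HER2, if human, supply foreign antigens. Priming should be under way by the first infusion and better established by the second. These antigens could also cause some regression or select for cells that have lost expression. Both groups face that pressure, but better infiltration could intensify it and make luminescence overstate the benefit. Day 30 weights provide an independent check, which also helps when necrosis and hypoxia flatten the light output of large tumours.

The macrophages raise a separate concern. Raw264.7 is a transformed line of essentially BALB/c background, so it can persist and proliferate, and many injected cells will initially lodge in the lungs and liver. Both groups receive the same dose, however. To erase the comparison, too few would have to reach the tumour to act, or their outgrowth would have to add substantial mass or force early removal of animals. Limited delivery is more likely to reduce the effect than abolish it, given two doses and the premise that entry improves. Outgrowth over 22 days warrants welfare monitoring and inspection at necropsy, but it would not itself produce luciferase signal.

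The curves should therefore overlap through day 8 and probably for several days afterwards, then separate gradually, with the receptor group growing more slowly. As a rough estimate, the gap should appear around days 15–22 and be clearest in the final week, with lighter tumours on day 30. Partial growth control is likelier than eradication, and its size cannot be predicted from the design. The absence of direct killing does not imply matching curves, because the admitted T cells do the killing. Attributing the difference to them would require tumour T-cell counts and loss of the benefit after T-cell depletion.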